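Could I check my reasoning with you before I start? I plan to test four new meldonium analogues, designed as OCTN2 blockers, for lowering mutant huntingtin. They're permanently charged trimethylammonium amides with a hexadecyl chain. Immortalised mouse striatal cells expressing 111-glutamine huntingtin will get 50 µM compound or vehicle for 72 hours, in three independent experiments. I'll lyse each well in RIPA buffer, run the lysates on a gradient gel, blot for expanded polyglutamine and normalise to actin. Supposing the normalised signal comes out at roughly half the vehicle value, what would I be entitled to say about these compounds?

Suppose the signal halves in all three experiments, with tidy vehicle and actin bands, yet the compounds prove useless. The unseen step would be what happened to the cells before lysis. Actin corrects for the amount loaded, but cannot show whether that material came from healthy cells.

That failure is likely here. A permanent cation on a hexadecyl chain is essentially a detergent resembling cetyltrimethylammonium. Such molecules disrupt membranes and accumulate in mitochondria, typically harming cultured cells at roughly 1 to 10 µM. Serum binding offers some protection, but probably too little at 50 µM for 72 hours. Injured cells reduce translation and activate caspases and calpains, which cleave huntingtin. The full-length band can therefore fall much further than abundant, stable actin, easily giving a twofold change. Some wells may yield hardly any lysate.

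A halved ratio would show only that the recovered material contains less detectable expanded huntingtin per unit of actin, most likely through toxicity. It would establish neither specific lowering nor OCTN2 involvement. First run a 72-hour titration from about 0.1 to 50 µM, measuring cell number, ATP and membrane leakage. Then blot at harmless doses, including cetyltrimethylammonium as a comparator, and check for huntingtin fragments and loss of another large protein.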